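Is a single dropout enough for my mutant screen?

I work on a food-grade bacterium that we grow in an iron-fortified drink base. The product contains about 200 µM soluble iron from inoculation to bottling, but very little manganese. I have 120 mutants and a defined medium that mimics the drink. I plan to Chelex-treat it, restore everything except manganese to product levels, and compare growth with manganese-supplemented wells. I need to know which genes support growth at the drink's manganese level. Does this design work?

Best answer: Match the metals to your drink, including its iron, and vary only manganese, just as you planned.

There is a situation in which that design misleads. A small iron supplement, around 1 µM, can rescue a mutant that struggles with manganese shortage. Someone seeking such genes in general should therefore leave out manganese, iron and zinc together and return them individually. Your cells, however, have plentiful iron from start to finish. A mutant that grows well thanks to that iron should also benefit from it in the product, so nothing you care about is being hidden. Removing iron could give you hits that are irrelevant to the drink.

Here is how I would run it.

1. After Chelex treatment, restore magnesium, calcium, iron, zinc and the other required metals to product concentrations. Check that residual manganese is close to the drink's level, and adjust it if needed.
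2. Grow overnight precultures in this medium, so stored manganese doesn't carry the cells through the assay.
3. Dilute 1:100 into the same medium with and without extra manganese. Start with 1 µM, and include replicate wells, blanks and wild type on every plate.
4. Run a pilot to confirm that wild type grows measurably and that your manganese addition is sufficient. Include a mutant known to be sensitive under these conditions if you have one.
5. Before growth levels off, calculate R = mutant optical density / wild-type optical density, with blanks subtracted. Pick strains with R below one that move toward one with manganese. Those that lag equally in both conditions probably have a general growth defect.
6. Repeat the hits, complement the mutations, and confirm them in the actual drink, since carbon source and oxidative stress can change these phenotypes.

Describe the results as genes needed for growth at low manganese while iron is plentiful, which is exactly what you set out to find.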